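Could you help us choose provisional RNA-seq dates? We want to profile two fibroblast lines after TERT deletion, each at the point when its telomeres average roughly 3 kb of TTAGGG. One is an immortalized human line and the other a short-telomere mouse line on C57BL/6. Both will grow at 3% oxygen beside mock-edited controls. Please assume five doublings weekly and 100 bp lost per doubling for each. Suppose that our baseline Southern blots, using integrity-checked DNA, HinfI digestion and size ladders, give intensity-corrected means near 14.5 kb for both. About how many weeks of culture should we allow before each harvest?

Five doublings at 100 bp each remove 0.5 kb a week, so going from 14.5 kb to 3 kb would take 23 weeks. But is all of that 14.5 kb TTAGGG?

A long telomere would give that reading, and so would a shorter one attached to several kilobases of uncut DNA. HinfI releases a fragment extending from the last subtelomeric site to the chromosome end. Integrity checks exclude degradation, ladders calibrate size, and intensity correction removes the extra weight given to long tracts. None subtracts the flanking DNA.

In human cells, that flank commonly contributes about 2 to 4 kb. This would leave 10.5 to 12.5 kb of repeats and put the harvest at 15 to 19 weeks.

Can the mouse line take the same correction? Its chromosome ends have different sequences, including repetitive regions that may be poor in restriction sites, so its flank could be substantially longer. If it were 7 kb, for illustration, the target would arrive at nine weeks. Matching blots therefore need not mean matching telomeres.

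Suppose a shared harvest showed a stronger damage response in the mouse cells. It would look like a species difference, yet they might simply have exhausted their repeats earlier. Similar profiles at week 23 could also mislead, because both lines might have passed the target into arrest or crisis. Low oxygen and mock controls address culture and editing stress, but cannot align telomere lengths.

The missing quantity is each line's starting repeat length. I would measure it now by long-read telomere sequencing of the baseline DNA, counting from the subtelomere boundary. Subtract 3 from each mean in kilobases and double the remainder to get weeks after deletion, so that 7 kb means eight weeks and 12 kb means eighteen.

For now, pencil in about week 17 for the human line and week 9 for the mouse. The mouse date is a deliberately early placeholder, since these blots cannot fix it. Replace both with the sequencing-based dates before confirming the bookings.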